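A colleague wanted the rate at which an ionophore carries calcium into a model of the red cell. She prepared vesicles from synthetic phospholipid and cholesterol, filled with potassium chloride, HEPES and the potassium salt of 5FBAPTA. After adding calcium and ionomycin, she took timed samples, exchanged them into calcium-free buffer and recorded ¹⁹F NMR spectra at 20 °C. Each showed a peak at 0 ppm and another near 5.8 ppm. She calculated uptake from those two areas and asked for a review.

Her two-peak analysis is appropriate for this sample.

The same analysis does fall short in real red cells. There, roughly a third of the chelated calcium can lie in a signal near 7.3 ppm that broadens into the baseline at 20 °C. The cells have to be washed, lysed and measured at 37 °C so that it can be counted. That signal, however, is attributed to the calcium complex binding to protein, probably hemoglobin. Her vesicles are made of synthetic lipid and hold salt, buffer and chelator, and ionomycin is a small molecule. With no protein present, she has no reason to warm the samples or add a correction.

The work can go ahead in the usual way.

1. Confirm that the buffer exchange removes external chelator, which would otherwise be counted with the vesicle contents. Keep handling brief and consistent, because ionomycin can also carry calcium out.
2. Record at 20 °C, leaving enough time between pulses for both signals to relax fully.
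3. Integrate the free chelator at 0 ppm, F, and the calcium complex near 5.8 ppm, B.
4. Calculate the bound fraction as f = B/(F + B).
5. Calibrate the areas with a known addition of chelator salt, and express the trapped chelator as a concentration, C, per liter of vesicle interior.
6. Multiply f by C to obtain chelated calcium. Subtract the value at time zero and divide by the elapsed time.
7. Compare this net rate with that of vesicles given calcium without ionomycin.

As an ordinary check, F + B should stay steady per amount of lipid across the series, since a fall would suggest leakage. Scaling up B to allow for a protein complex would only overstate her uptake. Her calculation should stand as she made it.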